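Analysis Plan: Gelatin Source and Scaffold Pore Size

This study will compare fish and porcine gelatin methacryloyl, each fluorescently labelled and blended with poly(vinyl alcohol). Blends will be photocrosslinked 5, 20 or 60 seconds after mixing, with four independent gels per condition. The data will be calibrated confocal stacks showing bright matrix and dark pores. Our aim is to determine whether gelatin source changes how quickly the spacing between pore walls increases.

The primary outcome will be mean local thickness, a volume-weighted diameter, calculated with enclosed gelatin droplets counted as pore space. Such droplets can appear as blends coarsen, and although correctly segmented, they can roughly halve the sphere that fits a pore. Their presence in only one gelatin would imitate an effect of source.

We will inspect pore interiors in all conditions, correct depth attenuation and segment. The unedited masks will supply phase fractions. In copies, we will label matrix components in 3D, which preserves connected struts, and reassign those lying wholly within pores. Components meeting a stack face will be reviewed visually. We will report the reassigned volume fraction and diameters from both versions.

Since this step lacks direct validation, we will also take manual wall-to-wall measurements, disregarding droplets. Droplet-free stacks will establish the offset between methods. Marked manual values will be reported wherever droplets and walls are inseparable. If pores exceed the imaged depth, we will use in-plane widths throughout.

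Diameter will be plotted against time for each gelatin. Any difference that correction removes will be attributed to droplets.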